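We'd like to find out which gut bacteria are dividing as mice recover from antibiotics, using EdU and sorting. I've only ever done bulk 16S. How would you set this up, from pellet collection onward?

I'd label fresh fecal bacteria anaerobically ex vivo, click on a fluorophore, and sequence the sorted positives alongside the total population. Pilot it on untreated mice first, because getting enough labeling is the hard part.

For the study, sample before antibiotics and around days 1, 3, 7 and 14 afterward, with untreated controls and at least three cages per group. Collect two fresh pellets per mouse at the same time of day, weigh them, and get them into an anaerobic chamber within minutes. Freeze a portion for bulk 16S. Disperse the rest 1:10 in reduced PBS, strain, and spin for a minute at about 200 g to remove debris. Pellet the cells at 6,000 g for five minutes, save the supernatant, and wash.

Resuspend in that supernatant mixed 1:1 with prereduced BHI containing hemin. Diluted supernatant alone gives almost no labeling, probably because it supports too little growth. Start with 20 µM EdU for three hours at 37°C, since shorter incubations weaken labeling and longer ones favor fast growers. The mix suits healthy mice but may carry residual antibiotic after treatment, so check it against pure broth in a few treated mice too. Fix in cold 50% ethanol and store at -20°C. Wash, click with a far-red azide kit for 30 minutes, wash again and counterstain with SYBR Green.

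Set gates using a clicked no-EdU sample at each time point, and include EdU-labeled E. coli as a chemistry control. Sort equal numbers of positive, negative and total SYBR-stained cells, ideally 50,000 or more each. Add counting beads to a separate aliquot, since load will change enormously and early samples may be too sparse to sort.

The main difference from bulk 16S is low biomass, so use a low-input extraction and sequence sheath, extraction and PCR blanks. Score each taxon by its enrichment in positives over the total from the same incubation.

Some taxa incorporate EdU poorly, so a negative doesn't prove dormancy, and the assay shows who can replicate in your medium. If labeling is poor, BONCAT gives a broader activity readout. For replication inside the mouse, metagenomic peak-to-trough ratios are better, though limited to abundant taxa.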